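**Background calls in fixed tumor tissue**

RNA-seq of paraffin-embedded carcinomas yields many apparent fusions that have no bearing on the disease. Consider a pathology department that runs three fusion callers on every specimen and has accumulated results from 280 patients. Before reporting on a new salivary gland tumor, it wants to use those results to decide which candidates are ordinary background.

Label every call, past or present, with its caller. First keep pairs supported by at least two callers in one specimen. Then remove those meeting that standard in over 10% of past patients, provided true drivers are much rarer. When a pair recurs in just one caller, set that vote aside and weigh the rest.

Simply pooling reports would allow one indiscriminate program to inflate a real driver's frequency until it was discarded as background. Because this correction has had little direct testing, verify it on confirmed cases, each excluded from its own count.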